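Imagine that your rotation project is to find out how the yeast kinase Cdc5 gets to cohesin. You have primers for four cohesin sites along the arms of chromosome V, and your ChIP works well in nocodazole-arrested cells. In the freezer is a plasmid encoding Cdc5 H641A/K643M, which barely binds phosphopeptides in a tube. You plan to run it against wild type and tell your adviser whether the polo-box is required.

Look at which residues have been changed. Both belong to the pincer that grips the phosphate, so the cleft that holds the rest of the peptide is still there. In a cell, you should expect that protein to keep something like half to two-thirds of its signal. You would tell your adviser that docking is partly dispensable, when recruitment depends on it almost entirely. Perhaps the cleft and several docking sites together provide enough grip, but that idea is untested.

So build W517F/V518A/L530A, which damages the cleft, or add W517F to your freezer allele. Either should bring you close to background. Run the pincer mutant alongside, since these sizes are rough and come from a single kinase and partner.

Cells cannot grow on W517F/V518A/L530A alone, so keep a repressible wild-type gene. Switch it off for half an hour in G1, and leave it off as you release into nocodazole. Subtract the untagged ChIP/input value from both mutant and wild type, then divide the first by the second. Finally, check protein levels and confirm by mutating Scc1's priming serines, because a badly folded kinase would lose signal too.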